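A brain imager naturally assumes that a calcium indicator merely reports firing. Yet strong expression of a slow indicator makes mouse dentate neurons more excitable, possibly by buffering calcium, and can cause seizures that early and final checks miss.

Yeast researchers follow prion aggregates with a tagged protein fragment. This tracer can erase a mutation's effect on aggregate size, possibly by attracting the chaperones that break aggregates up, so mutant and normal strains look alike.

Both tools change their subject, in controls too.

Exercise.

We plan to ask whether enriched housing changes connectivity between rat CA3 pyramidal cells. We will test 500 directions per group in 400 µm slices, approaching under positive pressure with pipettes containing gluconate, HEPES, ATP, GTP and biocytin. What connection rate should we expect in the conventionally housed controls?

Solution. Both groups meet the recording solution before measurement starts, and a shared exposure can shift a baseline unnoticed. Here the pipette corresponds to the indicator or tracer, and a housing effect could be hidden like the mutation's.

Expect about 1% or less. Whole-cell recording can itself mask these connections, possibly through spilled ATP and GTP, whereas nucleotide-free pipettes or voltage imaging find 4–5%. Before blaming sparse wiring or cut axons, interleave standard and ATP/GTP-free solutions in separate control slices, with roughly 500 directions each, watching for rundown. If omission raises detection, compare the housing groups without nucleotides.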